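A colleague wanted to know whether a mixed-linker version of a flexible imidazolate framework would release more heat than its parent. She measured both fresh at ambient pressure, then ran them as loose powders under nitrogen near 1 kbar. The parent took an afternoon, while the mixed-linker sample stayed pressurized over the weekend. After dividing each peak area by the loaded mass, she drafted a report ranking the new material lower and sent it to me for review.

The ranking may reflect time under nitrogen as much as linker choice. Gas that enters a flexible framework can lastingly shift its transition and disable much of its mass within hours, partly through conversion to a dense polymorph. Neither powder can be assumed to match what she loaded.

I asked her to begin with the recovered samples, running broad ambient-pressure scans and quantitative diffraction above and below each transition. Fractions of total mass then give f = 1 − w(dense) − w(untransformed). She should list ΔS(total) beside ΔS(total)/f, treating the corrected figure as a minimum if inactive material remains unquantified. Even that figure describes exposed crystals, so her pressure results belong with the new ambient scans.

This behavior is established only for ZIF-4 with nitrogen. To check her materials, she should expose fresh portions of each for lengthening periods until their ambient results stabilize, and compare them there. If she wants to rank the empty frameworks, she should repeat the runs on fresh powder in a non-penetrating fluid.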